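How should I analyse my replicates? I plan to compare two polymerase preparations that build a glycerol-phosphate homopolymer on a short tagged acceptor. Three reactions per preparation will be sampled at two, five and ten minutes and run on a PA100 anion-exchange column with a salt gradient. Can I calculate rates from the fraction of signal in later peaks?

Best answer: Yes. Reading conversion from retention fails when product and substrate travel together, which can happen if successive additions pull in opposite directions. Polymerases alternating galactose with glycerol-phosphate have that problem: the sugar moves short chains earlier, the charged unit moves them later, and several repeats can stay near the acceptor, so those products need a high-percentage gel.

Every residue that you add is charged, so nothing offsets the delay, and your chains elute progressively later. Divide the later-peak area by total tag signal, fit the initial linear portion for each reaction separately, and compare the mean slopes and their spread between preparations.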